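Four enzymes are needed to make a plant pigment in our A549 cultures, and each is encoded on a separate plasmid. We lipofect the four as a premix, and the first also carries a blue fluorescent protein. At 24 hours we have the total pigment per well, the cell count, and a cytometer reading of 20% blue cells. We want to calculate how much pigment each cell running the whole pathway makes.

Start with how a cell becomes blue. Plasmids enter in abundance, but uptake does not ensure expression, so blue cells include both complete and partial expressers.

Let A be the fraction expressing any plasmid, c the share of those expressing all, and q the share of partial cells that are blue. Then the blue fraction is M = A[c + q(1−c)]. The complete fraction is Ac, which gives:

Complete fraction = M × c / [c + q(1−c)].

Partial cells express one to three of the four plasmids, so q lies between 1/4 and 3/4 if the plasmids behave alike. Taking c as about a third, only 8 to 13% of our cells are complete. Dividing pigment by blue cells would understate output roughly 1.5- to 2.5-fold.

That c is a thinly supported guide, and efficient transfection may raise it. To measure the denominator, give every plasmid a distinct reporter outside any pigment fluorescence. Compensate with single-plasmid transfections, set each threshold on cells lacking only that plasmid, and count live singlets above all four.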